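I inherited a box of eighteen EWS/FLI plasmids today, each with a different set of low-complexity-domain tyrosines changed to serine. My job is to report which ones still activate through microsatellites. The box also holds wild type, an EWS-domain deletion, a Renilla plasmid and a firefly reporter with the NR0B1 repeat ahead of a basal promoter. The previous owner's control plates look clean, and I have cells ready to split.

Those clean plates only tell me that wild type can use a bare repeat. A weakened mutant might fail there yet look normal on the native promoter, with its endogenous activity somewhere between. I would wrongly write it off.

So I'll clone about 1.6 kb of NR0B1 promoter, keeping the start site and matching the repeat allele, into promoterless firefly. All eighteen go on both reporters from the first plate, with wild type, the deletion and empty vector, at comparable protein levels. Repeat-free versions will show whether induction needs the microsatellite.

My F is firefly/Renilla over the empty-vector ratio, and my score is (F_mutant − 1)/(F_wild-type − 1), kept separately for each reporter. Scatter among deletion replicates defines inactivity. Working on both means active, on one means context-dependent, and on neither means inactive in these assays.

The precedent is slim, so I may find no disagreement. Either way, I'll check every class by knockdown, rescue and RNA sequencing against wild-type rescue. Colony formation needs its own test.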